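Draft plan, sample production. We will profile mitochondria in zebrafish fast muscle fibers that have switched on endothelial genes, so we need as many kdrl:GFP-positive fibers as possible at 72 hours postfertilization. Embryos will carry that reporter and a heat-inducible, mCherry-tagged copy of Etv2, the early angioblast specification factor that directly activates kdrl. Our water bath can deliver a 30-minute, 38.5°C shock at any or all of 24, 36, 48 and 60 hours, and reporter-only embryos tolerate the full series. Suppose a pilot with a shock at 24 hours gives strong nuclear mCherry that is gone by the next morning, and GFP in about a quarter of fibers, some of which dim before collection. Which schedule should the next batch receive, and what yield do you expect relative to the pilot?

The pilot tells us that one shock makes plenty of nuclear Etv2, that the protein lasts less than a day, and that about a quarter of fibers respond. With collection 48 hours after the shock and some fibers dimming, it is tempting to keep replacing the factor.

If each shock independently recruited a quarter of the remaining fibers, four would give nearly seventy percent. But that calculation assumes a fiber at 60 hours is as willing to change as one at 24.

Consider what happens in between. At 24 hours, fast fibers are only hours into differentiation. Over the next half day to day, they fuse, fill with myofibrils and consolidate their muscle program. Etv2 normally acts in uncommitted mesoderm, and even a direct target needs accessible chromatin and suitable partners. I would expect responsiveness to be falling steeply by 36 hours and largely gone by 48, however bright the mCherry.

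Could later pulses at least hold on to the early responders? They might, but GFP has a half-life of roughly a day. A fiber that stops making it at 40 to 48 hours should retain a third to a half of its signal at collection. Many dimming fibers will therefore still count, and a booster could rescue only those that would fall below your threshold.

Against that small gain stands the cost. Heat itself is not the concern, since reporter-only embryos tolerate the series. However, those embryos never experience repeated, body-wide Etv2, which risks disturbing vessels and circulation. Rescuing a tenth of the positive fibers would be cancelled by losing a tenth of the embryos. Nor does weak induction seem to need correcting, given the strong nuclear signal.

Give the next batch a single shock at 24 hours, and obtain more fibers by shocking more embryos. Stage them carefully, since a few hours of delay could reduce the response. Expect about the pilot's yield per embryo, with a quarter of fibers or somewhat fewer positive at 72 hours. I am fairly confident that the full series would not multiply the yield, though less sure that a 36-hour pulse would add nothing.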